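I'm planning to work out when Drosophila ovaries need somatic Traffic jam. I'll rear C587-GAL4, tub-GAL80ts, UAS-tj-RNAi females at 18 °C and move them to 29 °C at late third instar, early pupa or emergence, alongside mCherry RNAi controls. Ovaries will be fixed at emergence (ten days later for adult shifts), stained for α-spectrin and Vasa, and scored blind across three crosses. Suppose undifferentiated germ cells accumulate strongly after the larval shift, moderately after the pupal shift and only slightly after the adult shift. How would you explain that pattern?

Let's draw three timelines and mark what differs besides the stage at which Tj falls. The mCherry controls cover temperature and GAL4 activity, but they cannot cover leaky tj knockdown at 18 °C. Could leak produce the pattern? The adult-shift flies spend their whole development at 18 °C, so they have the most opportunity for it, yet show the least accumulation. The larval and pupal groups share a genotype and scoring age, and still differ. Leak could explain the slight adult phenotype, but not the gradient. Unshifted siblings would give us that baseline.

Next we have time at 29 °C. The larval group gets roughly four to five days, the pupal group somewhat less, and the adults ten. If accumulation simply tracked exposure, adults would be worst, and ten days allows ample germ cell division. Duration could still contribute to the larval versus pupal difference, especially as knockdown takes roughly a day or more to develop, so we shouldn't draw a sharp boundary there.

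Finally, we are assuming comparable depletion at each stage. C587 is active both in the developing ovarian soma and in adult escort cells, so wholesale failure in adults is unlikely. Residual protein could still hide some adult requirement, and Tj staining would check that.

The likeliest explanation is that somatic Tj is needed mainly before adulthood, around the larval to pupal transition and into pupal life, to build the environment in which germ cells differentiate. That is when intermingled cells associate with germ cells and give rise to escort cells, which wrap stem cell daughters and restrict BMP signalling. Early knockdown disrupts most of this process, pupal knockdown disrupts part, and established adult escort cells depend on Tj much less for this function. The accumulated cells would then be stalled stem-like cells or cystoblasts, responding to a somatic defect.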